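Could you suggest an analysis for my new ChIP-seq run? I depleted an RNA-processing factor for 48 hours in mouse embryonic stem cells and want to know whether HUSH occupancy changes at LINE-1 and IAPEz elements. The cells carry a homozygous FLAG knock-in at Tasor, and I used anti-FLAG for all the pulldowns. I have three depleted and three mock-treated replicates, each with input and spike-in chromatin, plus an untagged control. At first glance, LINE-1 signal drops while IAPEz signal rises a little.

Compare the normalized FLAG signal between depleted and mock cells, and read the difference as a change in HUSH occupancy. A gain at IAPEz would be ambiguous if you had pulled down MPP8, which also binds TRIM28-occupied elements independently of HUSH. Your pulldown is of endogenous TASOR, the defining subunit, in both conditions. That ambiguity does not arise, and a standard differential binding analysis will do.

1. Check read quality, trim adapters and align to a combined mouse and spike-in reference. Treat multimapping reads identically in all samples. Use unique alignments for claims about individual copies, and include multimappers for family totals.

2. Call peaks against input and remove those that also appear in the untagged control. Merge the reproducible peaks from both conditions into one set, keeping them whether or not they carry H3K9me3.

3. Count fragments in each peak and derive scaling factors from the spike-in reads. Check the inputs to confirm that the spike-in proportion was similar across samples, and confirm that replicates agree.

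4. Test for differential binding with a count-based tool such as DESeq2, supplying those scaling factors. Report log2(depleted/mock) with uncertainty and adjusted P values.

5. Summarize LINE-1 and IAPEz separately, since you are asking about each and an overall mean would blur opposite trends. Inspect a few well-mapped loci in a genome browser.

6. Blot for FLAG to see whether total TASOR has changed. If you also want to know whether silencing is affected, blot for LINE-1 ORF1.

If both trends survive the statistics, report that HUSH occupancy decreases at LINE-1 elements and increases modestly at IAPEz. If the IAPEz change is within replicate noise, report no detectable change there. You need no additional ChIP to support either statement.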